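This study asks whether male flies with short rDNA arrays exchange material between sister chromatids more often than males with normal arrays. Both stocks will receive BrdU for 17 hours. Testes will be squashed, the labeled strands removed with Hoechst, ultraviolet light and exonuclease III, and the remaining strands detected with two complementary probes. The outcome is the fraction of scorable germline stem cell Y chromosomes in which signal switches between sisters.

A signal identifies a parental strand only if DNA becomes single-stranded solely through loss of its BrdU-containing partner. The customary 45% acetic acid squash fixative can violate this condition within 4–5 minutes, probably by creating breaks that admit exonuclease to either strand. Stray signal could add or obscure exchanges in both stocks, so identical handling does not protect the comparison.

**Eligible slides.** We will analyze only testes fixed for 4–5 minutes in 13% acetic acid/4% formaldehyde. Each milliliter will contain 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.

**Batch acceptance.** Unlabeled siblings will undergo the complete procedure and must show essentially no hybridization. Otherwise, we will reduce the acid until they are blank and spreads are still legible. This check matters because the recipe rests on bench experience, and the artifact's size has not been measured.

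**Comparison.** After confirming that the probes occupy opposite sisters on unexchanged chromosomes, we will score coded slides and report exchange fractions by male and by stock.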